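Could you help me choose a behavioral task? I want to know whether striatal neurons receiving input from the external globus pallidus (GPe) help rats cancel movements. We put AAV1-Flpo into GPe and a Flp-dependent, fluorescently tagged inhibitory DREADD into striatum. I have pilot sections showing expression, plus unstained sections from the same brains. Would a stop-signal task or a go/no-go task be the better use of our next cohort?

The usual approach is to confirm expression and start training, but expression doesn't tell you whom you will silence. AAV1 also moves retrogradely, so either task might be testing striatal cells that project to GPe.

Your design may well work. At 7 × 10^12 vg/mL in rat GPe, AAV1-Flpo appears to reach predominantly recipient neurons, notwithstanding the huge opposing pathway. Experience varies between labs, so check before training.

Stain your spare sections for mu-opioid receptor. Within the injection's spread, count tagged somata in striosomes and equally sized neighboring matrix regions, then divide matrix counts by the total for each rat. Repeat in rats given 5% FluoroGold in GPe at least four days before perfusion. Separately, trace GPe axons and map boutons containing VGAT but lacking VGluT1 and VGluT2.

Expect tracer cells to split about evenly and boutons to favor matrix about fivefold. Strong matrix enrichment of your cells supports transsynaptic targeting, provided a constitutive reporter in that capsid labels striosomes. Then use the stop-signal task, which measures cancellation, and call the cells putative recipients. With a tracer-like split, revisit your targeting first.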